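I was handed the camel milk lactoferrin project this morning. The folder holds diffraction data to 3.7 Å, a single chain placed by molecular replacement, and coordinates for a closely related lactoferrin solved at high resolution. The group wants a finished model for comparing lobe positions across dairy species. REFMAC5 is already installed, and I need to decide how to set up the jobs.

My instinct is to add riding hydrogens, as they cost no parameters. At this resolution, though, REFMAC5 usually returns an R free about half a point higher with them, so I'll specify MAKE HYDROGEN NO. Nobody has pinned down why, and an otherwise identical run would check it here. I'll also resist fixing a low X-ray weight, because automatic usually wins. I need two consecutive jobs: 40 cycles with only ProSMART homologue restraints added, then 20 swapping those for jelly-body restraints at sigma 0.01, so the borrowed shape can settle into our data.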